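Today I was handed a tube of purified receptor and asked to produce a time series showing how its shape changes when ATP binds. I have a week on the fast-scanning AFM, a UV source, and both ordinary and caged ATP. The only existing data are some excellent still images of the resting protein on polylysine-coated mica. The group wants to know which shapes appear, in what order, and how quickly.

Most people would reuse the polylysine and increase ATP until something happened. I could lose the week that way. The grip that gives good stills may obstruct subunit motion, and the positive charge may withhold ATP, so a receptor capable of responding in seconds could take minutes or seem dead. I need weak adsorption, and I will have to put up with movement.

I'll give fresh, uncoated mica 30 minutes at room temperature in 1 M KCl plus 10 mM Tris-HCl, pH 8.0. Then I'll rinse it into imaging buffer made of 137 mM NaCl, 2.7 mM KCl and 25 mM Tris-HCl, pH 7.4. Calcium stays out because it could prevent wider subunit separation. The protein gets about half an hour to settle, followed by a gentle rinse. I'll vary dilution and rinsing until at least ten distinct particles remain in view.

Next comes 200 µM caged ATP in imaging buffer, kept dark. I must calibrate what our lamp actually liberates. I'll take baseline frames and fire the UV mid-scan, at two frames per second initially and faster only if the images can bear it.

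Averaging is how I win back the sharpness. For every time point, I'll find the particles again, correct their orientations, and combine about ten. I mustn't favor the nicely lobed ones or rely on imposed symmetry, since either could flatter the result. I'll inspect raw particles and plain averages, and see whether neighboring lobes travel together.

My controls will be UV alone, ATP washout to show reversal, and receptors in a supported bilayer. The bilayer also becomes my fallback if the protein floats off or needs lipid. Should the response still be sluggish, I'll question the surface before the dose.

This approach rests on P2X4, with no settled mechanism or proof that KCl itself helps. I'll therefore run polylysine alongside, matching pH and uncaging, and I won't claim pore dilation from lobe spacing.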